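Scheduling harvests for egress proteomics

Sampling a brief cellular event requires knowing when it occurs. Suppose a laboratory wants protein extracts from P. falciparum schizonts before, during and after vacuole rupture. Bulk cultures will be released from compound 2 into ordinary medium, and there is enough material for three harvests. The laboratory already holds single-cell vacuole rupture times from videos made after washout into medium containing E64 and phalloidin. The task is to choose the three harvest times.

The schedule must come from cells filmed without E64. Although E64 permits vacuole rupture and poration, it can roughly double their time from washout. A harvest placed at the midpoint of the existing videos could therefore arrive after most untreated parasites have left their cells. Dividing by two is unreliable, because the delay is not a fixed factor.

Hold a pilot culture in 1 µM compound 2 for 4–6 hours, matching the bulk protocol. Wash it into E64-free medium at 37°C, and film from within about 4.5 minutes of washout until about 30 minutes. Identify vacuole rupture by the sudden loss of DIC contrast and increased merozoite movement. Plot its cumulative frequency, including cells that ruptured before filming and noting those that never do. Place the harvests before the rise, at its midpoint and on the plateau. The midpoint will often lie near a quarter of an hour.

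Experience with E64 differs among laboratories. Run a separate treated chamber beside the pilot to check whether the delay occurs locally.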